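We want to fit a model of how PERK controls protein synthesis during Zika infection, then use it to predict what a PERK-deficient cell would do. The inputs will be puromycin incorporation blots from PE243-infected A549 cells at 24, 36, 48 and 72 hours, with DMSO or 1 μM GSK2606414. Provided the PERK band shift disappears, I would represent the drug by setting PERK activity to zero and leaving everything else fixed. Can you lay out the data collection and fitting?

A quick fit would assign the entire drug effect to PERK, including any part that comes from a change in IRE1α. In your system, GSK2606414 partially lowers IRE1α phosphorylation at 48 and 72 hours, though it spares it at 24. PERK is blocked throughout, so your proposed check would pass even when "everything else fixed" is false.

First, collect sensor lysates at all four times, including 36 hours, which you cannot classify from its neighbors. Use infected and mock cultures with drug and DMSO, verify viability, and perform three independent repeats. The lysis buffer is 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors.

Second, blot phosphorylated and total IRE1α beside PERK for every sample. Judge PERK by its mobility. From low exposures, calculate:

Relative IRE1α phosphorylation = (phospho/total in the sample) ÷ (phospho/total in the time-matched DMSO mock).

Compare this value between drug and vehicle at each time. Keep ATF4 and spliced XBP1 out of this decision. Both wane in untreated infected cells while their sensors stay phosphorylated, so low late values do not demonstrate inhibition.

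Third, mark the times at which PERK is blocked and IRE1α is unchanged. Only those drug comparisons should inform the PERK-specific parameter.

Fourth, avoid absorbing the late drop into the model as an established link from PERK to IRE1α. PERK could help sustain IRE1α phosphorylation, or the drug could act off target, and these give different predictions for a PERK-deficient cell.

You should find that 24 hours qualifies and that 48 and 72 do not. Fit the PERK term to the 24-hour data, adding 36 hours only if its blots qualify, and confine your prediction to that window. Present the later translation data as the response to a treatment that lowers phosphorylation of both PERK and IRE1α.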